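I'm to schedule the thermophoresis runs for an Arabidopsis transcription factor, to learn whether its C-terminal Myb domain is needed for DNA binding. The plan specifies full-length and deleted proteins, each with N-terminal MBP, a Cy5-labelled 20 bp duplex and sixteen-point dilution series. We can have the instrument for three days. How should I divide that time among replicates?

Before counting repeats, I notice that every run would see the deletion in company with a bulky passenger. Anything attached to a molecule can block contacts or make new ones, and two alterations together can do what neither does alone.

I remember this from NMR, where a supposedly neutral reference label on a protein's flexible arm can restrict its motion, probably by sticking to the protein. The mass is correct, but the reference is misleading.

Here MBP might mask a secondary DNA-binding patch. Full-length protein could manage on its Myb domain, while the deletion would have nothing left. Three days of repeats would give me a precise overestimate of the domain's importance. For this factor that's only a suspicion, but I can test it.

Since I can't count on the same tag cancelling between constructs, I'll book after we have cleaved proteins, freed of MBP, protease and uncut fusion. I'll also order 40 and 60 bp duplexes, because length, like tagging, can reverse the comparison. Four proteins on three duplexes makes twelve titrations, and each day gets one complete replicate. At each length I'll calculate KD(deleted)/KD(full-length), then divide the tagged ratio by the untagged one. If that differs from one beyond replicate error, I'll base the claim on the cleaved pair.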